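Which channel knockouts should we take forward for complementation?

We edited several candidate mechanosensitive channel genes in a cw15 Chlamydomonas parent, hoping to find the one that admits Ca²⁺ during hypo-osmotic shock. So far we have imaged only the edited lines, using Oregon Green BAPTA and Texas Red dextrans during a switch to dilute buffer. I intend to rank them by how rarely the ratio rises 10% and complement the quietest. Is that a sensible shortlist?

Your cw15 parent is wall-deficient, so it may lack the very response you are trying to knock out. Such cells can show no hypo-osmotic Ca²⁺ spikes without any channel editing, despite being quite responsive to salt. Your ranking could therefore reflect noise, and restoring a gene would rescue nothing.

Before choosing lines, image the unedited parent next to a walled wild type. This check matters because the strain effect has only modest support and has not been traced conclusively to the wall. Shock both by rapid exchange into deionized water with 50 µM CaCl₂, since a mild dilution can leave even competent cells quiet. At 3-5 frames per second, count excursions above 1.03 times the baseline ratio that persist for two or more frames, and estimate false positives from unshocked cells. A 10% criterion misses most spikes from these dyes.

Roughly half to two-thirds of the walled cells should respond. If the parent does not, verify its dye with 120 mM NaCl, then cross or remake the knockouts in a walled background. Complement those that lose spikes relative to matched walled controls.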